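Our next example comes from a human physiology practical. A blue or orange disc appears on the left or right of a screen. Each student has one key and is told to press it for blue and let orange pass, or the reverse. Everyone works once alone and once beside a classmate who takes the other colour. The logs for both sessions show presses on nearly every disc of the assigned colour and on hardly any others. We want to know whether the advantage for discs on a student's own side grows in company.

Begin by confirming that the subjects, when alone, press for their own colour and hold back for the other. The whole comparison rests on that. An animal taught only to choose between two responses may, when left with one, make it on every trial. With balanced trials it then scores 50% whether the stimulus side is compatible or not, and that forced zero makes any effect in company look social. Such an animal needs go/no-go training first. Findings differ among laboratories, so always look at your own logs.

What do ours say? These students were told to let one colour pass, and in both sessions they did. Their solo baseline is sound, and nobody needs retraining.

So we carry on in the ordinary way. Take correct presses, subtract each student's mean own-side reaction time from the opposite-side mean, and compare that difference between sessions with a paired test. A larger value in company is a joint Simon effect. Whether the classmate serves as more than a spatial landmark is a further question, which takes a matched nonsocial control.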